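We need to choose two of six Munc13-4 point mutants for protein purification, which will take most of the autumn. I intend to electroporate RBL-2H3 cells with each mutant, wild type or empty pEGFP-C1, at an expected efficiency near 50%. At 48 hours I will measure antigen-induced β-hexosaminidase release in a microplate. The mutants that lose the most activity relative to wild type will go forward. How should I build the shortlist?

Each release value will come from a mixture of cells, only about half of which make your protein. In such a mixture, even wild-type Munc13-4 barely lifts secretion above the vector control. An inactive mutant and a fully active one could therefore look alike, leaving you to rank noise.

Widen that gap first. A day in G418 brings the expressing share to around 90%, and the wild-type enhancement becomes pronounced.

1. Verify the mammalian neomycin-resistance cassette in all eight plasmids.
2. Start every electroporation group with double your normal cell number or more. The yield after treatment is not well defined.
3. Allow 24 hours of recovery, then culture every group, including empty vector, in 0.6 mg/ml G418 for the next 24 hours. Sensitise all groups with IgE identically.
4. At 48 hours, wash away dead cells, count the living ones and load the same number per well. Record the green fraction and its brightness for each construct.
5. Measure antigen-induced, spontaneous and total enzyme activity. Calculate net release as 100 × (induced − spontaneous) / total.
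6. Repeat with independent electroporations. Once wild type stands clearly above vector, calculate retained activity from net release as (mutant − vector) / (wild type − vector), using controls from the same run.

The larger window most likely reflects the removal of cells that never took up plasmid. However, G418 might also favour cells with more copies or increase expression within each cell. Dividing unselected results by the transfected fraction is therefore no substitute for treating the cultures. Compare expression among your constructs as well, because a poorly expressed mutant can look inactive.

Purify the two mutants that retain the least activity in selected cultures while expressing at levels close to wild type.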